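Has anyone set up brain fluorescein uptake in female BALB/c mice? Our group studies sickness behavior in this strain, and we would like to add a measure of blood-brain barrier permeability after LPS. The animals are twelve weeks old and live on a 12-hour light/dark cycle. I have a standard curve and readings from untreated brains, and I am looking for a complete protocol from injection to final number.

Most people inject LPS once and increase the amount until dye gets in, but deaths may begin as soon as leak does. In young C57BL/6 males, expect almost nothing from one evening dose of 3 mg/kg, and some leak with some deaths from 5 mg/kg. Two doses of 2 mg/kg on successive evenings can give reliable leak with mortality close to zero.

That guidance rests on little evidence, results vary between labs, and it is not established for your strain, sex or age. Run the following as a small approved pilot, and expand only if the mice survive and separate clearly from time-matched controls.

1. Dissolve E. coli O55:B5 LPS in PBS at 0.5 mg/mL. Stay with one lot and allow each aliquot two thaws at most.
2. Keep your light cycle. One hour after the room goes dark, inject 2 mg/kg intraperitoneally under red light, which is 80 µL for a 20 g mouse. Controls get PBS.
3. Inject the same volume exactly a day later. Watch weights and apply your humane endpoints throughout.
4. Another 24 hours on, give 100 µL of sodium fluorescein at 100 mg/mL subcutaneously.
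5. Allow 45 minutes, then anesthetize, draw blood for serum, perfuse with cold heparinized PBS and dissect your regions.
6. Weigh and homogenize them, and dilute the serum 1:200. Add an equal volume of 2% trichloroacetic acid to each tissue supernatant and each diluted serum, chill overnight and spin.
7. Mix the cleared samples 1:1 with borate buffer and read against standards. Your final number, in µL/g, is dilution-corrected dye per gram of tissue over dilution-corrected dye per microliter of serum.

If the difference is small, rule out lighting faults, mistimed injections and mishandled LPS before adding more. Stick with fluorescein, as Evans blue and 3–70 kDa dextrans can miss this leak entirely.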